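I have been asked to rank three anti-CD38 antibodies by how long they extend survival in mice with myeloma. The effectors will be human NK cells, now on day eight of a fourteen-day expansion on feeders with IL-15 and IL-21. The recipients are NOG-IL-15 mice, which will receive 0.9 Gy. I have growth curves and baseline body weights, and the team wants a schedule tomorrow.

My ranking needs mice that tolerate the effectors. Cells taken straight from cytokines can cause weight loss within 48 hours, severe with some donors, removing animals before any antibody works. Rinsing at harvest leaves them activated. So I will wash them on day fourteen and culture them for two to four days in RPMI with 10% serum and no cytokines before injecting. Host IL-15 then sustains them, and antibody-dependent killing appears to be preserved. The evidence is thin, so I will pilot this donor in irradiated mice, checking daily weights and plasma human IFN-γ.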